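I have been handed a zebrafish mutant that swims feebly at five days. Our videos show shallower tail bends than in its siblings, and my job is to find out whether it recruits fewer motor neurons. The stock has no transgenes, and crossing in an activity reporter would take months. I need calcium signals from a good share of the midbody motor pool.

Such signals come from indicator trapped in somata, and AM dye apparently gets there from muscle along motor axons. I'll therefore anesthetize, skin both flanks and soak the undamaged muscle in 40 µM Calcium Green-1 AM for a full hour in darkness, then rinse. Digging for nerves could cut that path and stain interneurons. I expect over four fifths of nearby motor neurons to load, with few strays and little sensory labeling. Support is thin and uses a substitute dye, so I'll check with Rhod-2 in motor neuron GFP fish, remembering that mutants may load differently.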